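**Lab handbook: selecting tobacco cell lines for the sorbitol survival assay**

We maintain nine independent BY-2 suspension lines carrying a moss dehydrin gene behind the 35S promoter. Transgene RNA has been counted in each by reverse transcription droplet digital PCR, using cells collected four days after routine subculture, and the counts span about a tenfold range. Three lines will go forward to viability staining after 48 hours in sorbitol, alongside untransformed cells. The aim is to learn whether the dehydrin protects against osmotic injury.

All the existing counts come from cells that have never met sorbitol. Stress can alter both 35S activity and RNA stability, so the top line in maintenance medium may lose much of its transcript during the assay, making a protective gene look useless.

1. Split every line and the untransformed control between ordinary and sorbitol medium, with at least three independent flasks of each. Replicate flasks reveal biological variation, which droplets from one well cannot.
2. Use the assay's dose and culture age, and harvest within the 48 hours, before extensive cell death. This matters most, because you need the expression level while protection is being tested.
3. Divide transgene copies by the geometric mean of the reference gene copies. Use references that are stable in sorbitol, since a shifting reference can mimic or conceal a loss.
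4. Calculate retention as the normalized level in sorbitol divided by that in ordinary medium. A value near one indicates stability. Judge any fall against the spread among flasks.
5. Select the three lines with the highest normalized level **in sorbitol**. Report retention beside viability so that readers can interpret a negative result.
6. Replace a line that falls alone, because its insertion site is the likely cause. If independent lines fall together, suspect the construct and treat a lack of protection as inconclusive.
7. After a shared fall, test an unrelated reporter with the same promoter and terminator to separate their effects from those of the coding sequence. If it holds steady, search the dehydrin transcript for complementarity to stress-induced tobacco microRNAs, disrupt candidate sites synonymously and make new lines.
8. Compare original, recoded and untransformed cells in both media, to confirm that the transcript persists and see whether survival follows it.

Evidence for such losses is narrow, and the microRNA explanation is unproven. Always measure, but recode only after seeing a drop.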